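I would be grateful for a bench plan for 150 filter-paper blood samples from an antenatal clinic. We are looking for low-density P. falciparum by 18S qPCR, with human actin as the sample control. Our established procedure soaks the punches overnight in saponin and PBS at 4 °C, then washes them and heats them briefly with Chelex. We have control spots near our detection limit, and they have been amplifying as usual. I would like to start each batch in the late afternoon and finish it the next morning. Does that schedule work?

Yes, keep your schedule. The overnight step to avoid with faint malaria infections is lysis in guanidine thiocyanate at 65 °C, which can leave parasite DNA undetectable while human DNA still amplifies well. Your punches spend the night in cold saponin and PBS, with neither guanidine nor heat. That soak is a routine way to wash out haemoglobin while the DNA largely stays with the paper, so there is no reason to shorten it.

Follow your established volumes wherever they differ from this typical version.

1. In the afternoon, punch each sample into a labelled tube, cleaning the punch between cards. Include your usual weak positive spot and a piece of blank paper in each batch.
2. Add 1 mL of 0.5% saponin in PBS, invert to mix, and leave the tubes at 4 °C overnight.
3. In the morning, spin briefly and discard the reddish liquid. Add 1 mL of PBS, leave for about 30 minutes at 4 °C, and discard that as well.
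4. Add 100 µL of water and 50 µL of well-mixed 20% Chelex. Heat at 95 °C for ten minutes, vortexing a few times.
5. Spin down the resin and move the supernatant to a clean tube. Spin again and transfer once more, because carried-over beads inhibit PCR. Freeze the extracts at −20 °C unless you will test them that day.
6. Run 18S and actin in duplicate, with no-template wells on each plate.
7. Accept a batch when the blanks are negative and the weak positive falls within your normal range. Repeat any sample whose actin fails or whose duplicates disagree.

Report the remaining samples as detected or not detected at your established limit. Since this is the procedure your laboratory already uses and its controls are behaving, you can start the first batch this afternoon without a timing comparison.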